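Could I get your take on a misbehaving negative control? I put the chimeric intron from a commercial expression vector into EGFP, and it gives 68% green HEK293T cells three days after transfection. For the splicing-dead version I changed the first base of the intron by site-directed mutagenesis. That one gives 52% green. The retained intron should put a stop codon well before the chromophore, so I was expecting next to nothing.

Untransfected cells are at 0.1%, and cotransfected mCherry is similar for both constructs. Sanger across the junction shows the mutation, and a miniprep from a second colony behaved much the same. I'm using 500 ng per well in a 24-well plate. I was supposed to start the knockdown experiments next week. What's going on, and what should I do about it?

My best bet is that the mutant still splices. The usual chimeric intron starts with a consensus GTAAGT, and in a transfected reporter with consensus flanks, changing just one base of the GT can leave nearly as many green cells as the parent. The flanks probably sustain U1 pairing, while high plasmid copy number lets imperfect splicing push cells over the gate. Check your Sanger read for G as the last exon base and AAGT or GAGT at intron positions 3 to 6.

To protect next week, order primers now to change both donor bases, for example GT to AC, keeping the stop in frame. Test it beside the parent, since tolerance may vary between introns. As a backup, delete the whole donor and disable the acceptor. If that still glows, use a chromophore mutant as your dark baseline, though it won't control for splicing.

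Meanwhile, compare median GFP in your existing files at matched mCherry levels, since percent positive can saturate. If the mutant is 20-fold or more dimmer, it may serve as a low-signal control, but not a splicing-dead one. Titrate to 25, 50 and 100 ng, make up to 500 ng with empty vector, read at 24 to 48 hours, and report the GFP to mCherry ratio.

To confirm the cause, run RT-PCR across the intron on DNase-treated RNA, with a no-RT control, and sequence the products. A shifted junction identifies a cryptic donor to remove. Only unspliced RNA suggests translation starting after your stop, which is plausible mainly if the intron sits at the very beginning of EGFP and is fixed by moving it further in. A normal junction most likely means the mutant donor still works, since your second colony makes parental plasmid contamination unlikely.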